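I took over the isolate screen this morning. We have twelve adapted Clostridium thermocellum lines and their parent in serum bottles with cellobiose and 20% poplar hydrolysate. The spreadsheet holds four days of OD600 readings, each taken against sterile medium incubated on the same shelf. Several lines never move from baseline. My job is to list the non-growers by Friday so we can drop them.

I can't drop anything yet. Both parent and adapted C. thermocellum can lighten poplar hydrolysate enough to read below that sterile blank, so lost color could be cancelling modest growth. I don't know by how much, and the effect is poorly quantified.

I'll rerun the flat lines. From inoculation onward, I'll read every sample against water, spin it, and subtract its own supernatant's reading at matching dilution and path length. If that difference rises beyond replicate scatter, the line grew. I'll check the rest by washed-pellet protein. Until then, my list says "growth unresolved."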